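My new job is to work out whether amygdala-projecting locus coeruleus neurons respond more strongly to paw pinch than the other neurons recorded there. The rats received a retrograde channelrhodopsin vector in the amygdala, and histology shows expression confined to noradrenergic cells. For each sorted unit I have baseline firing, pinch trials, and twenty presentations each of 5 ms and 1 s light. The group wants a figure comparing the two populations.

First I must build the projection group from responses to the long pulses, including cells that ignore the short ones. I will accept a unit when its counts rise consistently over the preceding second (paired permutation test, with p < 0.01 fixed beforehand) and its light-driven spikes resemble its spontaneous ones.

Sorting by short-pulse locking would move perhaps a third to a half of the light-excited cells into my comparison group. That could blur a real pinch difference and leave me describing mainly strong expressers. Late, variable spikes are what a small photocurrent produces in a slowly charging neuron. They are unlikely to be relayed, since driving these cells apparently suppresses untransduced neighbours.

Next I will calculate each unit's baseline-subtracted pinch response and compare groups, accounting for which rat it came from. Poor isolation, inconsistent responses or uncertain illumination will mean exclusion. I will call the comparison group "untagged", because the vector misses some projecting cells.

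This reasoning rests on little data, and other groups' findings vary. I will check that unexcited units occur beside tagged ones, and plot pinch response against light latency to see whether the slow cells behave differently.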